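What does a mutant prove when it abolishes a response? The gene regulator YAP is often mutated to detach it from its partner TEAD. In mammary cells, some responses then disappear, although depleting TEAD strengthens them. The mutation also loosens a second partner, SRF. Where one part serves two functions, the intended target takes the blame for both.

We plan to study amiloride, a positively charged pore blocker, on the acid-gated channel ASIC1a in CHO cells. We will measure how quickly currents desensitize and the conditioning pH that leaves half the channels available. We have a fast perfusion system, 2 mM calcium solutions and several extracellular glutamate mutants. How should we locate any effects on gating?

Those glutamates, like YAP's surface, may have two jobs. A mutant meant to lose drug binding could have damaged gating, and so falsely place the drug outside the pore. Just as TEAD can be depleted with YAP left intact, a charged blocker can be expelled from an intact channel by voltage.

In the related ASIC3, extracellular mutations abolish amiloride's shift of steady-state desensitization, but disturb gating themselves. Positive voltage weakens block and nearly removes that shift while sparing the other gating effects, so the pore probably contributes. For ASIC1a this is only a suspicion, to be checked as follows.

1. Record with and without drug at −70 and +50 mV, matching calcium and pipette solutions.
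2. Compare block, midpoint shift and desensitization rate separately. Voltage dependence suggests a site within the membrane field.
3. Measure each mutant's drug-free gating before treating a lost effect as lost binding.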